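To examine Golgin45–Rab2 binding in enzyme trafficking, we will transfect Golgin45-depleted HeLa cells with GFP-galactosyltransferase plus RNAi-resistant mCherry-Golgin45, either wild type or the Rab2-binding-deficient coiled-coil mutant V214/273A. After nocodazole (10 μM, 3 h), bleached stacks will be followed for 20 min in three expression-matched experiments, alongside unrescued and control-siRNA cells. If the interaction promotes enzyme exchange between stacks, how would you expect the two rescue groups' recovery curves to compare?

With microtubules depolymerised, the Golgi is dispersed into separate ministacks, so a wholly bleached stack cannot refill by diffusion along a ribbon. Recovery requires delivery of fluorescent enzyme from elsewhere, through carriers or recycling via the ER. That is slow, so I would expect partial recovery in 20 minutes, and the initial slope and final recovered fraction will be more useful than a fitted plateau.

The main interpretive risk is that the two substitutions disturb more than Rab2 binding. To explain a difference on their own, they would have to substantially impair Golgin45's folding, Golgi targeting or binding to another partner needed for transport. GRASP55 binds the extreme C terminus, well away from these residues, so that interaction should survive. A local effect on the coiled coil is possible, but nothing here suggests a wholesale defect from two valine-to-alanine changes. Expression matching addresses abundance, and your mCherry images will show whether the mutant reaches the stacks. Reduced targeting could itself follow from lost Rab2 binding. This bears on how narrowly you assign the mechanism, but it does not change the prediction.

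If the interaction promotes exchange, wild-type rescue should give the steeper curve and greater recovery at 20 minutes, approaching the control-siRNA cells. The V214/273A curve should rise more slowly and remain lower, close to the unrescued depleted cells if Rab2 binding accounts for most of Golgin45's contribution, or between those and wild type if some binding or Rab2-independent function remains. It need not be flat, since residual Golgin45 and other routes can still support exchange.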